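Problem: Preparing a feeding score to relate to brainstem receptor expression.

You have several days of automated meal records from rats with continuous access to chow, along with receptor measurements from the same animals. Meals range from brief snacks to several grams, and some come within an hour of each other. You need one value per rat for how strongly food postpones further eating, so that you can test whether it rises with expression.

Closely spaced meals mean that rats are resuming eating before their guts empty. Scoring interval divided by meal size ignores that remainder and mixes in baseline waiting, so habitual snackers can look highly sensitive.

Begin at zero after a long pause. For each meal, calculate leftovers as max(0, √F − k × gap/2)², where F is the previous meal-end fullness and gap is the intervening time, then add the grams eaten. Choose one k by predicting held-out intervals.

Within each lighting phase, regress following intervals on fullness in a mixed model. The slope is your score, so test the fullness-by-expression interaction.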